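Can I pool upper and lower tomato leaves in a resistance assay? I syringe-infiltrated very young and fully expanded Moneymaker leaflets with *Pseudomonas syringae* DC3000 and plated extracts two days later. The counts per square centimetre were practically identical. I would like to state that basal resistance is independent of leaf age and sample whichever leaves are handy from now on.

Infiltrate an existing coronatine-deficient mutant alongside its DC3000 parent before you pool anything. Wild-type DC3000 can grow equally well in tissues that differ in resistance, probably because its coronatine dampens salicylic acid defenses. That happens inside the leaf, so using a syringe does not avoid it. In Arabidopsis, young leaves can support more of the mutant than mature leaves do, even when wild-type counts match.

Use both ages on the same plants, confirm equal day-zero counts, and take eight samples per age and strain at 48 hours, in three independent experiments. For each strain, subtract the mature-leaf mean log₁₀ CFU/cm² from the young-leaf mean and calculate a confidence interval. Then test the age × strain interaction.

The mutant is your primary comparison. A positive difference there, with little or none for the parent, means mature leaflets have extra resistance that the wild type overcomes, and you should keep the ages separate.

Findings vary between labs, and tomato may behave differently from Arabidopsis, so let the paired test decide for your cultivar.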